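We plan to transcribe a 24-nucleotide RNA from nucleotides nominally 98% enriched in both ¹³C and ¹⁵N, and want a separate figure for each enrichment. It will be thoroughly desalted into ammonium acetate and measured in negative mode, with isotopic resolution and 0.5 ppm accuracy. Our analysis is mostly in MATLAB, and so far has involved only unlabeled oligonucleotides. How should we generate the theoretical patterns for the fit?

Sodium adducts are the usual concern with RNA, but your desalting should keep them manageable.

Think instead about carrying a calculation from ordinary material to material at the opposite extreme of composition. Numerical routines often contain choices that suit the expected case, and these may stay put when you change the inputs. The theory can then become the least accurate part of the experiment.

For you, the tempting move is to type 98% into a natural-abundance simulator. Carbon and nitrogen enrichment can trade off to give almost the same envelope, distinguished mainly by the 6.3 mDa difference between their isotope shifts. Misplaced peaks would look like poor calibration, and loosening the tolerance to 2–5 ppm would let wrong pairs fit.

MATLAB's isotopicdist, used that way near full enrichment, can err by more than 5 ppm for peptides and 15 ppm for proteins, probably because of its Fourier settings and mass reference. The evidence is slim, and for RNA this is a suspicion, of unknown size and direction.

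Use a direct centroid calculator such as emass. To test it, or isotopicdist itself, simulate 100% labeling. The answer should lie well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. At 98%, check the mean mass against the summed abundance-weighted atomic masses. Once both checks pass, fit the two enrichments together, matching peaks within 1 ppm.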